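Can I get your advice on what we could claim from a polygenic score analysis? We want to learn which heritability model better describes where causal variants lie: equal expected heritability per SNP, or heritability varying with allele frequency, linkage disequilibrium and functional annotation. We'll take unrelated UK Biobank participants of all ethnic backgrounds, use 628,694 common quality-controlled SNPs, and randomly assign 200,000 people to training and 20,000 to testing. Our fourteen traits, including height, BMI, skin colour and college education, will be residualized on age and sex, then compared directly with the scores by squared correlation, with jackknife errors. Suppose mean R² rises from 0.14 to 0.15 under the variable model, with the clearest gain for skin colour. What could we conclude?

I first ask what a score can predict in this sample. It includes all ethnic backgrounds, and the traits are adjusted only for age and sex, so differences between ancestry groups remain in the phenotypes. Hundreds of thousands of SNPs identify ancestry very accurately. Any SNP that differs in frequency between groups can then predict a trait whose mean differs, whether or not it lies near a causal variant. Removing relatives does not prevent this, and a random split puts the same structure in training and testing.

Would that cancel between the models? I cannot assume so. They weight SNPs differently by frequency, LD and annotation, which also relate to population differentiation, and pooling ancestries itself creates LD. They can therefore differ in how they capture ancestry and how much true signal they recover alongside it.

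Then I compare sizes. The gain is 0.01, and a gain of 0.07 in one trait would supply half of that fourteen-trait average. Although UK Biobank is mostly European, ancestry accounts for a substantial share of its skin colour variance, far more than the margin at issue. Those group differences are largely genetic, but noncausal markers throughout the genome predict them. Seeing the clearest gain there is thus a warning, even though large pigmentation loci could also favour the variable model. Height and education are exposed to stratification too, and the jackknife measures none of this bias.

I could conclude only that the variable model predicts slightly better in this mixed sample, with ancestry included in what it predicts. It may well describe causal variants better, but this result would not show that. I would rerun within one ancestry group, adjusting for principal components in both training and testing, use matching LD estimates, and report each trait separately. A gain that persists there, ideally also within siblings, would support your claim.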